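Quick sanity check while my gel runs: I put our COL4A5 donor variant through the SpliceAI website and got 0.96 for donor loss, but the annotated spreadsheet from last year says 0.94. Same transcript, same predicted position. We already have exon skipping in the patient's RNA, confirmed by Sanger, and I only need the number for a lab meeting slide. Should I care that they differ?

No, 0.94 and 0.96 mean the same thing: a very strong prediction of donor loss. A gap that small usually reflects a difference in version or settings, or precomputed versus live scoring, and your Sanger-confirmed exon skipping is stronger evidence than either number.

Put 0.96 on the slide, labelled with SpliceAI Lookup and the date, next to the RNA result.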